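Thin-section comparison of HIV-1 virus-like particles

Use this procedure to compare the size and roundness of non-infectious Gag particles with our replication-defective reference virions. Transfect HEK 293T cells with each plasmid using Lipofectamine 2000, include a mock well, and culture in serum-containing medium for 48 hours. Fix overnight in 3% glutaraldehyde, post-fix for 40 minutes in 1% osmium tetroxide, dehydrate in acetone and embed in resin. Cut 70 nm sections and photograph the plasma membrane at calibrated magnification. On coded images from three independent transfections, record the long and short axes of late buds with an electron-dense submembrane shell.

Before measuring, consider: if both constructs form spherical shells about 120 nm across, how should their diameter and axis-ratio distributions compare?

The measured object begins as Gag assembling beneath the plasma membrane. Cells also shed vesicles, and serum supplies more, but these lack the dense submembrane shell. Endogenous particles would have to resemble late Gag buds and be common enough to shift the distribution. That is unlikely in transfected 293T cells, and the mock well checks it.

Some buds then detach and are lost, and released reference virions may mature and dismantle their shells. Restricting measurement to shelled late buds leaves those behind and compares the same assembly stage in both samples.

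Fixation, dehydration and embedding may shrink the buds, but similar structures processed together should shrink similarly. Sectioning then captures only part of each 120 nm sphere. A 70 nm slice containing the equator shows nearly the full diameter, whereas one whose nearest face lies 30 nm from the centre shows about 104 nm. Grazing cuts give smaller, fainter caps that often go unrecognised. Every plane through a sphere is circular, so off-centre cuts reduce diameter without creating elongation. Knife compression and bud necks add slight asymmetry. These effects would distort the comparison only if they differed between constructs, and equal shells give little reason for that.

The two distributions should therefore overlap closely. Diameters should cluster near or somewhat below 120 nm, roughly 100–120 nm, with a tail of smaller profiles, and long-to-short axis ratios should lie at or slightly above one. Report the values as section profile dimensions.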